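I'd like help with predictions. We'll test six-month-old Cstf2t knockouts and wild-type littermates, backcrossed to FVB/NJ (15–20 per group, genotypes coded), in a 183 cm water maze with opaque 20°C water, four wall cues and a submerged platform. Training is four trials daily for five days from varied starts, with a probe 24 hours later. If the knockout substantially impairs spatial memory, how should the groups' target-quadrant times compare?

Let's start with what the mice need to do: see the wall cues and use them to locate the platform. FVB/NJ mice are homozygous for the rd1 mutation in Pde6b, which destroys their rods within the first weeks of life, with cones following. After backcrossing, we should expect both genotypes to carry it and to have essentially no useful pattern vision at six months.

Could that cancel because they're littermates? It matches the handicap, but it also removes the wild-type performance we need for comparison. With varied starts in a 183 cm pool, a memorised route won't help much. Escape times may still improve as mice learn to circle at the right distance from the wall, but that produces no quadrant preference.

So we should expect both groups to spend about 25% of the probe in the target quadrant, with little or no difference, even if the knockout substantially impairs spatial memory. That null result would tell us nothing about memory. Before starting, let's genotype Pde6b and check visible-platform performance. For the water maze we need a sighted background, such as C57BL/6J or pigmented, Pde6b-corrected FVB. With the existing mice, we should use a task that doesn't require vision.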